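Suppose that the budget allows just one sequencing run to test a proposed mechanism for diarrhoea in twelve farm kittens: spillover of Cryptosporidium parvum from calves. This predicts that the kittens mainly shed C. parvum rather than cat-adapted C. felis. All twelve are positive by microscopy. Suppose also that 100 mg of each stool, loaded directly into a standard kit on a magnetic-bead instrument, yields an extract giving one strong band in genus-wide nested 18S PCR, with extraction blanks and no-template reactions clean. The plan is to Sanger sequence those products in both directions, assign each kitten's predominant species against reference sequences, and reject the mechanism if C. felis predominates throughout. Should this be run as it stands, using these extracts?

The first thing that catches my eye is loading the stool directly. Oocyst walls are tough, and magnetic beads capture DNA without breaking anything open, so recovery could be poor. But how much do we need? Microscopy positives usually carry something like ten thousand oocysts per gram or more, so 100 mg holds at least a thousand. At about twenty 18S copies each, even one percent recovery gives a couple of hundred copies, or roughly ten per reaction. That's enough for nested PCR, and all twelve gave strong bands, so neither poor lysis nor inhibition has prevented amplification.

Could those few copies misrepresent a mixture, though? In a nearly even infection, chance could pick the winner. But to reject the mechanism wrongly, we'd need C. felis to come out ahead in all twelve when C. parvum really dominates, and sampling luck won't plausibly do that. It would take a large, consistent bias. Both species have the same kind of oocyst wall, the primers cover the genus, and the slightly longer C. felis product should, if anything, be at a disadvantage.

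What about carryover, given that it's nested PCR? Contamination heavy enough to dominate twelve positive samples should have appeared in the blanks, and those are clean.

Then there's Sanger itself, which will miss a species below perhaps a fifth of the product. That would matter if we were excluding any trace of C. parvum, but the prediction concerns what the kittens mainly shed. The two species differ clearly at 18S, and a substantial mixture should show as overlapping peaks. Finding C. parvum wouldn't prove it came from calves, but C. felis throughout would contradict the prediction, which is the test being asked for.

So I don't see re-extraction changing the decision. Run it as it stands, using these extracts.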